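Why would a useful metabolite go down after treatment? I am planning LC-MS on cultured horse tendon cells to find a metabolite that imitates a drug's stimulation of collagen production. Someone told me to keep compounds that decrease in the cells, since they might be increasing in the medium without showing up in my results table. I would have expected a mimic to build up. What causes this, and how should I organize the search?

A cell extract shows the amount remaining after synthesis and uptake have been offset by consumption and export. It does not tell you how fast a compound is made. In cultured human preadipocytes, a metabolite can fall inside drug-treated cells, rise in the medium, and still reproduce the drug's effect when added. Secretion is one possible reason, and leakage from drug-damaged cells is another. Which is responsible is unsettled, but the search works either way because adding the compound tests its activity directly.

The missing table entry has a simpler cause: processing software discards peaks below an intensity threshold, including real ones.

Your tendon cells are a different system, so assume that a falling metabolite remains a candidate until tested.

1. Pick a related drug, ideally sharing the known target, and confirm that it does not stimulate collagen production.
2. Collect cells and medium at baseline and after vehicle, active drug or the related drug. Begin with 24 hours and six biological replicates.
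3. Control the false discovery rate. Remove medium ingredients and changes caused by the medium alone.
4. Give priority to metabolites that move in either direction with the active drug but not with its relative (Tukey test, p < 0.05). This is the main filter, and it can reduce more than a dozen candidates to a few, although its ability to pick out an active compound rests on one metabolite in preadipocytes.
5. Search the raw medium files for these candidates, going below the normal threshold.
6. Add each to fresh tendon cells across a range of concentrations. Score collagen against vehicle and a positive control, and measure viability.

Put the inactive relative on your plate map now, save all the medium, and give drug-specific decreases the same place in the first round of testing as drug-specific increases.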